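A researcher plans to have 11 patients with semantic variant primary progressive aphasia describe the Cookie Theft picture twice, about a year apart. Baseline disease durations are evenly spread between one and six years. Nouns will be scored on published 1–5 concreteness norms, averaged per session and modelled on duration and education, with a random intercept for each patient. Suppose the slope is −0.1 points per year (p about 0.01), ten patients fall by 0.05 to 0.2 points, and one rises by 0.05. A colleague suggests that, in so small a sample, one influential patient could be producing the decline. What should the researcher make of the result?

One patient can pull a slope in a sample of 11, particularly if that person has an extreme disease duration or a much larger change than everyone else. If that were happening here, we would expect most patients to show little consistent change, with one falling steeply or sitting far out along the duration axis.

The data look quite different. Durations are evenly spread from one to six years, so nobody is isolated at either end. Ten of the 11 patients decline, and the largest fall, 0.2 points, is only twice the fitted annual change. Removing any one person would leave at least nine of ten declining, each by 0.05 to 0.2 points. The only patient who goes the other way does so slightly, and works against the trend.

The direction can also be checked without the model. If rises and falls were equally likely, a split at least as uneven as ten to one would occur about 1% of the time, and this sign test gives every patient equal weight. The fitted slope draws on differences between patients as well as changes within them, but the individual changes over a year are about the size it predicts.

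The researcher should therefore accept the result as a decline shared across the group. These patients use less concrete nouns in describing the picture as their disease progresses, by roughly 0.1 points per year on the five-point scale.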